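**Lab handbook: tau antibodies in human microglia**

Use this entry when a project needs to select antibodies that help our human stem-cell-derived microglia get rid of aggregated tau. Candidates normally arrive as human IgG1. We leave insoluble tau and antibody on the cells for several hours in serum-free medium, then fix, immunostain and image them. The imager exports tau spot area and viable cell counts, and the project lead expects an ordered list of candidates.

1. **Establish what success looks like before ranking.** Staining shows uptake less degradation. In primary mouse microglia, Fc-competent IgG1 can roughly halve it, while preventing Fcγ receptor binding can double it, apparently because complexes enter but persist. Picking the brightest wells can therefore select the worst clearers. That evidence is narrow, and other cells or isotypes can show increases, so run steps 5–7 on a pilot antibody first.

2. **Prepare complexes.** Start with about 6 ng/ml tau and 0.01–10 µg/ml antibody, allowing 30–45 minutes at 37°C for binding. Include matched isotype, tau-only and untreated wells to define nonspecific effects, basal handling and background.

3. **Run a time course.** Choose a point with control tau well above background, so that a decrease is measurable. Short incubations may already include degradation.

4. **Stain a distant epitope with a rabbit antibody.** This limits competition and avoids detecting the candidate. Record S, the above-background spot area per viable cell.

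5. **Remove receptor engagement.** Use an effectorless version with identical variable domains, or titrate blockers of human Fcγ receptors from 1.5 hours beforehand. Rebound supports Fc-dependent lowering and argues against masking.

6. **Inhibit lysosomes.** Titrate chloroquine or bafilomycin A1 from one hour beforehand, with and without antibody. Rescue supports lysosomal involvement, but basal degradation also slows, so it cannot isolate the antibody's contribution.

7. **Verify delivery.** Blocked entry also dims cells. Follow pHrodo-labelled antibody into acidic compartments, including a no-tau control because free antibody is internalised. For uptake questions, also measure tau leaving the medium.

8. **Rank by 1 − S(candidate)/S(isotype) if the controls support lowering.** Calculate within each of three preparations to allow for batch differences, compare across doses, and repeat the checks on every hit. Otherwise, do not infer clearance from staining alone.

9. **Report net lowering.** A vanished epitope does not demonstrate full degradation or therapeutic benefit.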